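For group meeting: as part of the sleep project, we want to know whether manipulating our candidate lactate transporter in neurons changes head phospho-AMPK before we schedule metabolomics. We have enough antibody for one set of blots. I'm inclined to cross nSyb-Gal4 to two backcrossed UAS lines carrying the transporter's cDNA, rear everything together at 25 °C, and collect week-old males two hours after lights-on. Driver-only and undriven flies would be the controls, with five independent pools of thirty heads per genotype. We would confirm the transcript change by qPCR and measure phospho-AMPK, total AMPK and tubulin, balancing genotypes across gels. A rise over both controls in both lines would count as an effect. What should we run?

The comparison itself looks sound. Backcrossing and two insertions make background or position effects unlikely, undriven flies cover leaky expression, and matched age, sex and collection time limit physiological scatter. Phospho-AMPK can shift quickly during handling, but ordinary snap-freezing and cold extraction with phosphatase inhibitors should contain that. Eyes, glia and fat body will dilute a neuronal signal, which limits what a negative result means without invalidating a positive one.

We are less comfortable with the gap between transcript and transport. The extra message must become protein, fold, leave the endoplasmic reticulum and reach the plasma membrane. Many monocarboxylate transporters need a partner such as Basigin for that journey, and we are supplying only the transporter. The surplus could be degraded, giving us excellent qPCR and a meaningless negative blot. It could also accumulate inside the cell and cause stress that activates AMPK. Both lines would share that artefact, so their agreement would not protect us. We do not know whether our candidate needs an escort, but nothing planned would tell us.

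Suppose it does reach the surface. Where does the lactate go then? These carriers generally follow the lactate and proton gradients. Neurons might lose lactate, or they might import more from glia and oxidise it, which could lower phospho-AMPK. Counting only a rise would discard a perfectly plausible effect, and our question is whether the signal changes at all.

Before adding anything, we should ask which of these uncertainties must be resolved for the decision at hand. We only need a first indication of whether this manipulation moves phospho-AMPK. The lines simply express a cDNA, and two backcrossed insertions compared with driver-only and undriven flies test that directly. Trafficking and stress bear on why the signal moves, so we would describe a positive result as an effect of overexpressing the transporter, without claiming that lactate flux caused it. That mechanism belongs to the follow-up work, including metabolomics, and need not be established before we blot.

We will go ahead with the crosses, collect five pools of thirty heads per genotype at the fixed time, confirm expression by qPCR and run the balanced gels. A fall in phospho-AMPK over total AMPK will count as well as a rise, provided both lines agree against both controls. If nothing changes, we will leave the transporter's role open, since the extra protein may never have reached the surface.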